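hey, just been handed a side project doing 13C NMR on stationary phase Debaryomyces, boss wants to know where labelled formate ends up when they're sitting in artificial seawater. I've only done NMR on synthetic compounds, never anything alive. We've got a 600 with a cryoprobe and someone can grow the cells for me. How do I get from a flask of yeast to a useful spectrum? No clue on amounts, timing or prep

I'd label the cells in a flask, then run the medium and a cell extract separately, which makes it ordinary solution NMR. Expect mostly bicarbonate, since starved yeast will probably oxidise far more formate than they assimilate. For a first try:

- Wash about 4 g of wet cells and resuspend in 40 mL artificial seawater with 10 mM sodium 13C-formate. Shake at 25 °C in a sealed 500 mL flask to retain CO2.
- Take 10 mL at 0, 2, 8 and 24 hours. Spin cold, keep the supernatant tightly capped, and freeze the well-drained pellet.
- Track formate by proton NMR, top up if low, and finish early if consumption stalls. Running for days can lose label from free metabolites despite refeeding, probably because cells starve on formate alone and unlabelled biomass carbon dilutes the pools. The timing in Debaryomyces is uncertain, so let your time course guide later runs.
- Extract each pellet in 10 mL of 75% ethanol at 80 °C for three minutes. Spin, dry, and redissolve in D2O phosphate buffer at pH 7 with DSS, spinning out any precipitate.
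- Add 10% D2O to the supernatants without acidifying or drying. Use 3 mm tubes, because salt hurts cryoprobe performance.
- Collect proton-decoupled 13C spectra (30° pulse, 2 second delay, 1,000 to 4,000 scans), plus HSQC on extracts. These won't be quantitative.

Referenced to DSS, look for formate near 174 ppm, bicarbonate near 163 and serine C3 near 63. Run cell-free and unlabelled-formate controls, because natural-abundance glycerol, arabitol and trehalose can look convincingly labelled. If extracts show no enrichment, GC-MS can check smaller pools.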